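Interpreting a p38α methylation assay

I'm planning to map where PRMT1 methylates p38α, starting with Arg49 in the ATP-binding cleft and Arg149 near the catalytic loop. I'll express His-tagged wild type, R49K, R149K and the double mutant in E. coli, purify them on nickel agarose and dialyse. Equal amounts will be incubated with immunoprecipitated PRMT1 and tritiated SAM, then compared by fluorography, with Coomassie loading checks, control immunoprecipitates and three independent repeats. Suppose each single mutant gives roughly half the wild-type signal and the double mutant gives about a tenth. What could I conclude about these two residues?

Lysine keeps arginine's positive charge but cannot be methylated by PRMT1. Could the substitutions instead reduce labelling by misfolding p38α? Gross collapse is unlikely with such conservative changes in proteins recovered soluble and compared at equal loading. PRMT1 also readily methylates flexible peptides, so unfolding would tend to expose arginines. Moreover, each mutation removes about half the signal and together they remove nearly all, as expected for two separate acceptors.

You could reasonably conclude that Arg49 and Arg149 are the major PRMT1 methylation sites in vitro, contributing about equally, with the remaining tenth reflecting minor sites or background.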